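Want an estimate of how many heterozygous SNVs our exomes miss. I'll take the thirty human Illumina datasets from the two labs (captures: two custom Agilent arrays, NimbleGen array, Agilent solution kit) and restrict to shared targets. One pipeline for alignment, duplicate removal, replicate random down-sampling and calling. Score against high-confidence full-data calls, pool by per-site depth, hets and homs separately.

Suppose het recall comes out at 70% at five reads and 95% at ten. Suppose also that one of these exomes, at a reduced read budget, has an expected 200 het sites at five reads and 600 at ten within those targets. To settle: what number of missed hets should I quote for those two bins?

The expected number of misses in each bin is the number of heterozygous sites multiplied by one minus the recall. The 200 and 600 are expected sites, rather than variants already called, so they can be used directly. What needs weighing is whether the pooled recall applies to this exome.

Capture methods could differ in recall at the same depth. Their largest differences, however, are in which bases they cover and how deeply, and restricting to shared targets and conditioning on per-site depth removes those effects. With duplicates removed and a single pipeline, detection at five or ten reads depends mainly on how many reads happen to carry the alternative allele. All four methods use long hybridization probes that tolerate a single mismatch, so their reference bias should be modest and broadly similar. As a rough scale, a two-point recall shift in both bins would move the total by 16 sites, whereas doubling it would require recall to fall to about 40% and 90%. A departure that large is unlikely, and the same data split by capture method would reveal it.

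The full-data calls are also an imperfect reference, because variants that remain uncallable at full depth never enter the scoring. This makes recall somewhat optimistic, particularly in poorly mappable sequence. In ordinary shared coding targets, though, such failures should be small beside the sampling losses in these bins. An extra 1% of sites missed would add only about eight.

The five-read bin therefore contributes 200 × 0.30 = 60 misses, and the ten-read bin contributes 600 × 0.05 = 30. The figure to quote is about 90 missed heterozygous SNVs out of 800, or roughly 11%, for those two bins within the shared targets at the reduced read budget, measured against high-confidence full-data calls.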